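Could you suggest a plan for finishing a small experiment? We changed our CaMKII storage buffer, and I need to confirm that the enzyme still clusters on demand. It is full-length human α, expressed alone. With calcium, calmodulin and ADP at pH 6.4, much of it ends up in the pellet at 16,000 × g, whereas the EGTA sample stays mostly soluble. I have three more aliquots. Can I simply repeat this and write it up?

Yes, your present spin is suitable. I would change it if you were testing pure β, whose clusters mostly remain suspended at 16,000 × g and need 100,000 × g to show clearly, probably because they are smaller or looser. You have α alone, and the lower force collects its clusters well.

Clear each thawed aliquot of existing aggregates at 100,000 × g for 45 min at 4 °C. Give 0.5 µM kinase 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Pair each reaction with an EGTA control at pH 7.4 that lacks calcium, calmodulin and ADP.

Centrifuge matching volumes at 16,000 × g for 30 min at 4 °C. For each tube, divide the pellet signal by the sum of the pellet and supernatant signals. Write up both fractions and the induced-to-control ratio. If the increase repeats, you can conclude that enzyme stored in the new buffer still clusters.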